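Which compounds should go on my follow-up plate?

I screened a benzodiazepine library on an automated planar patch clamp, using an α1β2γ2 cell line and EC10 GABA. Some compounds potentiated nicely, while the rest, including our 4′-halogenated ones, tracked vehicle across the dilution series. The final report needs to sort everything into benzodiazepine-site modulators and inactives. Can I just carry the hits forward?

Rerun the flat compounds as full curves, about 1–3000 nM, with and without 3 µM flumazenil, starting with the 4′-halogenated ones. Potentiation at the benzodiazepine site can offset inhibition elsewhere, and following up only hits would never reveal that.

In the flumazenil wells, divide each current by the GABA-plus-flumazenil current and correct for rundown with time-matched wells. A concentration-dependent drop, with a plateau confidence interval below 1 across at least four independent runs, suggests opposing actions. Evidence for this mechanism is sparse, so confirm the inhibition on receptors without the benzodiazepine site.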